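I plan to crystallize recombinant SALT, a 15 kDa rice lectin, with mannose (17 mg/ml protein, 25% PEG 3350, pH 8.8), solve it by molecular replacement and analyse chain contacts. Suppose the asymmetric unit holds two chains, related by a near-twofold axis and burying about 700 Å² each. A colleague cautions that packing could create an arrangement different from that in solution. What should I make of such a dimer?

Your colleague's concern is reasonable in principle, because two chains in an asymmetric unit need not be partners in solution. Your protein is at about 1.1 mM, and PEG favours association, so weak contacts can form. Burying 700 Å² per chain also falls in the range where large packing contacts and small biological interfaces overlap.

The size of the protein and its family shift the odds, though. A 15 kDa chain has roughly 7,000 Å² of accessible surface, so you would be burying about a tenth of it, well above the few hundred square ångströms of a typical lattice contact. A near-twofold axis is what you would expect of a homodimer, although crystals can produce one too. More tellingly, SALT is a jacalin-related mannose-binding lectin. These commonly form dimers or higher assemblies through modest interfaces, and the rice lectin's ability to agglutinate cells implies more than one binding site per particle. For packing to mislead you, it would have to break up or rearrange the natural dimer, and PEG at pH 8.8 gives little specific reason to expect that.

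A more practical risk is choosing the wrong pair, since molecular replacement can place two lattice neighbours in the asymmetric unit while the true partner is a symmetry mate. Generate the neighbours and compare all interfaces in PISA. A 700 Å² contact will probably be the largest, but check that it has well-packed hydrophobic residues and hydrogen bonds, and does not depend on a tag or bridging mannose.

I would treat this as the probable solution dimer, with essentially the arrangement you see, and proceed with the contact analysis. SEC-MALS would confirm the stoichiometry, while SAXS fitted against the alternative pairings would address your colleague's point about geometry. I would expect both to support your dimer.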